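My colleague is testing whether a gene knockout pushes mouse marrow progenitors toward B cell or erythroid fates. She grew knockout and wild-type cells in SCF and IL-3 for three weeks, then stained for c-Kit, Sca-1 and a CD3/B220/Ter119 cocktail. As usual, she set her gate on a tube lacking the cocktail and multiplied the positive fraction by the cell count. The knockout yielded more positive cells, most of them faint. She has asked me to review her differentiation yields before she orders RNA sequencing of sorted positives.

I would hold the order, because both the yields and the sort depend on a gate that probably admits mast cells. These often dominate IL-3 cultures by three weeks, and they take up antibodies nonspecifically, even after Fc blocking. Her fluorescence-minus-one (FMO) tube contains no lineage antibodies, so it cannot reveal that uptake.

The false positive fraction is roughly the mast cell fraction times the share of them crossing the gate. A knockout that merely makes more mast cells would therefore seem to make more B or erythroid cells, and she would end up sequencing mast cells.

She should repeat the staining as follows.

1. Add FcεRIα in a separate channel, since mast cells can pass for c-Kit+Sca-1+ progenitors. Add CD11b and Gr-1 for myeloid cells.
2. For each genotype and harvest day, make a full stain, an FMO, and a complete panel in which the lineage antibodies are swapped for controls matched in isotype, fluorochrome and concentration. The genotypes must not share a control, because their mast cell content may differ.
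3. Pretreat these tubes identically with heparin and Fc block, leaving one additional isotype tube without heparin. Titrate first to the lowest dose that brings isotype staining close to the FMO while sparing true positives in fresh marrow.
4. Gate above the dim population in the treated isotype tube, for instance at the 99.5th percentile. This is the essential change, with or without heparin.
5. Subtract the FMO's percentage above the old gate from the isotype tube's percentage above it to estimate the artifact. If those events are not mostly FcεRIα-positive and reduced by heparin, examine viability, antibody excess and compensation.
6. Verify that fresh marrow positives clear the new gate, and give other dim channels their own isotypes.
7. Recalculate the yields, listing lineage-negative cells separately by FcεRIα status.

Support for this approach is qualitative, and the percentile and titration are unvalidated, so her controls need to bear it out. Sequencing the positives makes sense only if a difference survives the new gate.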